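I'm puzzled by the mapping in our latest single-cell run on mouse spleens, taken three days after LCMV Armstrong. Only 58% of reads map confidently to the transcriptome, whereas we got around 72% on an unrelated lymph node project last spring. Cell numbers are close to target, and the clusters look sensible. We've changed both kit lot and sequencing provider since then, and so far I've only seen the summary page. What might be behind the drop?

Most likely it's the different tissue or analysis settings, and 58% with sensible clusters is usable. Inflamed spleen has more granulocytes and dying cells, which can lower mapping.

Compare both summary pages. If genome mapping is still high but intronic reads are up, check the reference, Cell Ranger version and intron setting, then rerun both alike. More intergenic reads suggest DNA from damaged cells, so digest more gently and remove dead cells next time.

If genome mapping fell too, check read 2 length and Q30, and run FastQC for adapter, poly(A) or template switch oligo. Poor quality points to the provider, while short inserts point to the prep.

Also realign with both LCMV segments added. Virus is plentiful at day 3, and oligo-dT can capture its RNA despite the missing poly(A) tail, at least with 5′ kits. Its share of reads in spleen is uncertain, but unlikely to explain all 14 points. I'd suspect the kit lot last.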